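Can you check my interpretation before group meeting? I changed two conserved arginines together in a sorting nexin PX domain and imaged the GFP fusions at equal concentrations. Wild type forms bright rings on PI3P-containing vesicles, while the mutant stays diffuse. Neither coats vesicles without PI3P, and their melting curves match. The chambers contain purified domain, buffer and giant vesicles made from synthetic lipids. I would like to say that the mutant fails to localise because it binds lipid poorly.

Your interpretation holds. Combined PX mutations can mislead in cells, where one substitution may break association with a recruiting protein, as R93A does between TKS5 and MT1-MMP. That is when single mutants and partner assays are needed. Your vesicles are synthetic and the domain is the only protein present, so there is no partner to lose.

Go ahead with the double mutant. Measure background-subtracted rim intensity across independent vesicle preparations, show the PI3P-free control alongside, and report that the substitutions impair binding to PI3P-containing bilayers.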